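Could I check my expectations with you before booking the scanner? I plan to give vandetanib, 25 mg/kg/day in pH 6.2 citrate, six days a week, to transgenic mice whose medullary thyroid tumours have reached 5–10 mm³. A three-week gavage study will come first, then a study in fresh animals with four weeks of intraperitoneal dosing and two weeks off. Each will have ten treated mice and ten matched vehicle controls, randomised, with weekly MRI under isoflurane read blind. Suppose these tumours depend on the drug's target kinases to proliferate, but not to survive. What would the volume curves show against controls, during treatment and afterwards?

The first thing I notice is the switch from gavage to intraperitoneal injection, since the same 25 mg/kg needn't give the same exposure. Injection may give an earlier, higher peak and somewhat more drug overall. To change your prediction, though, one route would have to inhibit the kinases while the other fell short. Vandetanib is well absorbed orally, this is within its usual active range in mice, and its half-life of roughly a day smooths out both absorption differences and the weekly day off. Each study also has its own randomised vehicle controls, so I'd expect the same pattern from both.

If the cells need RET and the other targets to divide but not to survive, treatment should stop the tumours adding cells while leaving the existing ones in place. In the three-week study, control volumes should climb while treated volumes stay near their starting 5–10 mm³, or creep upwards if inhibition is incomplete. There could be a small early dip as VEGFR2 blockade reduces vascular leak, but I wouldn't expect progressive shrinkage. The gap between groups widens because the controls grow.

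The second study should show the same plateau for four weeks. After the last dose, the drug will take several days to clear, and the arrested cells should then resume dividing. The week five scan may show little change, with regrowth clearer by week six, although it will be modest if these tumours normally grow slowly.

On a log volume plot, the treated curve should run nearly flat during dosing, then turn upwards to roughly the slope that controls had at the same size. The treated tumours should still be smaller at the final scan, having lost about a month of growth.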